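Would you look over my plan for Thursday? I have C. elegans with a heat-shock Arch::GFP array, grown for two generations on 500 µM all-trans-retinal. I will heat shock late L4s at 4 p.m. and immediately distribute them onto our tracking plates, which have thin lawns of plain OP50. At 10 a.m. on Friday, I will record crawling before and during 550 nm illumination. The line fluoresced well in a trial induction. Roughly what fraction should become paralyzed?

The move onto plain OP50 at 4 p.m. decides the outcome, and I would expect almost none to become paralyzed. By about 10 p.m., their free retinal will probably be insufficient, yet Arch would not reach full effectiveness until about 4 a.m. Two generations of earlier feeding are unlikely to bridge that gap. The animals will still look bright on Friday, because the GFP tag does not depend on retinal.

Rearrange the experiment so that they eat retinal while they contain Arch.

1. Seed your tracking plates with OP50 containing 500 µM all-trans-retinal, and protect them from light.
2. On Thursday, heat shock at 37°C for 30 minutes. Put the worms on the supplemented plates and leave them in darkness at 20°C.
3. Set aside a plate on your original schedule, and induce some siblings that have never had retinal. I expect these two groups to look alike.
4. Measure the light power at the agar and divide it by the illuminated area. Prepare several settings, including 2–5 mW/mm², where about half should stop, and 11–16 mW/mm², where nearly all should.
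5. Record at 10 a.m. on Friday as planned. Eighteen hours falls within the best window of 12–24 hours. Do not postpone until Sunday, when most will no longer respond.
6. If tracking demands plain lawns, keep the worms on retinal until 4 p.m. on Friday, then transfer and record. Arch that is already loaded should remain effective through Saturday afternoon. A Friday morning transfer would need its own pilot.
7. At 4 p.m. on Friday, give the original-schedule worms retinal and retest at 7 p.m. Most should have gained a response, which would identify the cofactor as what they lacked.

Treat these times as approximate. The evidence is slim, and the loss of retinal is deduced from behavior, so let your control plates confirm the schedule for this line.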